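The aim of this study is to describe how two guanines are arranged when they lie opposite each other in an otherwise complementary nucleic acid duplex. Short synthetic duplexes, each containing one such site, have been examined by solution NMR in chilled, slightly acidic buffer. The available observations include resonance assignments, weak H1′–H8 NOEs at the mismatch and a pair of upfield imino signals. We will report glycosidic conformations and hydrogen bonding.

A syn guanine can lose its characteristically intense NOE when it repeatedly exchanges roles with an anti partner. Weak peaks will consequently not be scored as anti. Analysis will proceed from two interconverting Hoogsteen orientations, each having one bonded and one solvent-exposed imino, both resonating upfield. To test this assumption, we will lock each mismatch by substituting one N1-methylguanosine and measure its C8 chemical shift. Acceptance will require a value around 4 ppm downfield of helical anti guanines, together with disappearance of the exposed imino and little disturbance to the remaining iminos.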